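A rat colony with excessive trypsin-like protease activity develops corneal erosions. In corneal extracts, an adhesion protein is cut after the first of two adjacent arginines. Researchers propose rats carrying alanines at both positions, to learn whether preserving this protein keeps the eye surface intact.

Continued erosions could wrongly clear cleavage of blame, because the double substitution might itself wreck adhesion, even with normal expression, localization and dimerization. Substitute glutamine for the first arginine only, and spare the second unless corneal blots still show substantial cutting. Compare otherwise normal homozygotes with wild-type rats and both knockouts, measuring survival, histology and fluorescein uptake. Resemblance to the substrate knockout disqualifies the allele, whereas resemblance to the protease knockout suggests that cleavage has a normal role. These controls matter because the recommendation derives from just one protein.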